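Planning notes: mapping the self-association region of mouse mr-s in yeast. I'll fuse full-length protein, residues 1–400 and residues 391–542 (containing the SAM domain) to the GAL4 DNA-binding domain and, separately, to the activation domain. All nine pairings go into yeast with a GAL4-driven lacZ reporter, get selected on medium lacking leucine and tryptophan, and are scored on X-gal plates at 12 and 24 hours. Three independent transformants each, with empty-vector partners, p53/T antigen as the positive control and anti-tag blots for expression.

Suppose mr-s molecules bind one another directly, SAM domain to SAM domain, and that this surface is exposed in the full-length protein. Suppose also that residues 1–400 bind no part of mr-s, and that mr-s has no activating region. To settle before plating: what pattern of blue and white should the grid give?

Let's draw the grid with DNA-binding fusions as rows and activation fusions as columns. A square turns blue when the partners bind and bring the activation domain to lacZ. Full-length protein and 391–542 both offer an accessible SAM domain, whereas 1–400 binds nothing. Since mr-s has no activating region, no bait should turn blue alone.

Could the signal be an artefact of GAL4 fusions in yeast? That would take autoactivation, sticking to GAL4 or bridging by a yeast protein. The empty-vector partners test the first two, and we have stipulated direct binding, so no bridge is needed. Behaviour in mammalian cells is a separate question that doesn't alter these plates. We might also wonder whether baits pair with each other and exclude the prey. That could weaken the colour, but it would have to consume nearly all available SAM surfaces to abolish it, which is unlikely with exchanging partners and an accumulating enzyme product.

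We should therefore expect four blue squares: full-length with itself, 391–542 with itself, and full-length with 391–542 in both orientations. The five pairings involving 1–400 should be white, as should the empty-vector controls, while p53/T antigen should be blue. Intensities may differ, with weaker positives clearer at 24 hours.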